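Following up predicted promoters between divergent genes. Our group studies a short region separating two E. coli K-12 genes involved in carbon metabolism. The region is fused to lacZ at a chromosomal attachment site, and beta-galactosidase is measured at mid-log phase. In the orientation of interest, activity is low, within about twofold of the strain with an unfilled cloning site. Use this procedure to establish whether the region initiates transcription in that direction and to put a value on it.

The essential control is the region itself with its promoters disabled. Filling the cloning site can reduce read-through, break a cryptic junction promoter, or change the message's stability or translation. A background decrease of just a few Miller units can conceal a weak promoter completely, regardless of replicate number.

1. List possible −10 elements on both strands. Use start sites from primer extension or sequencing when available, because predictions can point to the wrong element.

2. Design one substitution per element. For sigma-70, replace the −11 adenine with thymine or the −7 thymine with adenine. Other sigma factors need different changes. Keep the length and junctions fixed, since a deletion could shift background again.

3. Inspect overlapping features. Avoid regulator sites, whose loss would confuse interpretation. Divergent promoters can share a −10 region, so one substitution may disable both.

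4. When several promoters face lacZ, construct each single mutant and one with all disabled. Only the latter defines background, because removing one promoter can free its neighbor from interference.

5. Run the intact fusion, mutants and unfilled strain together, using the same host and medium, so that differences reflect the constructs.

6. Calculate activity as mean(intact) − mean(all disabled). With independent cultures, square both standard errors, add them and take the square root, because both means contribute uncertainty.

7. Declare activity if disabling reproducibly lowers expression. The intact fusion need not exceed the unfilled strain.

8. Seek an in vitro transcript of the predicted length that vanishes with mutation. This provides independent support, although very weak promoters may yield little product.

9. Word other outcomes cautiously. If expression does not fall, record no activity detected from these elements under these conditions, since another promoter may exist. With neither mutant nor transcript evidence, record "indistinguishable from the no-insert control; weak activity unresolved."

10. Make a new baseline for every fragment. These shifts are poorly characterized and may go either way. Comparing your fully disabled fusion with the unfilled strain reveals yours.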